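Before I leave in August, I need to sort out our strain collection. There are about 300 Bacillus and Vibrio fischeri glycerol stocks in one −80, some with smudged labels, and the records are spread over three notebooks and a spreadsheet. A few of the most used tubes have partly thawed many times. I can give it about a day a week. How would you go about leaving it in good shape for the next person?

I'd rescue the irreplaceable strains first, build one reliable inventory, and put a backup in a different freezer. With a day a week, restocking all 300 is unnecessary, as most undisturbed tubes will be fine.

Spend the first two or three days on the inventory. Work through one box at a time on dry ice, photographing labels and recording positions. Give each strain a unique number in a shared spreadsheet, with species, genotype, parent, plasmids, resistance, maker, old names and notebook page. Mark each as verified, unverified or uncertain, and scan the notebooks. Then ask your PI and labmates to pick the 30 to 50 that matter most.

Remake those in batches, starting with the thawed tubes, or better, an older untouched copy. Scrape the frozen surface and streak Bacillus on LB at 30 to 37 °C and V. fischeri on LBS at 25 to 28 °C, with selection where appropriate. Do the Vibrio first, and don't refrigerate their plates, as they survive poorly in the cold. If nothing grows, try a larger scrape in broth without antibiotic. Check colony appearance, markers and the defining mutation by PCR, and consider sequencing the main parent strains. Freeze fresh cultures in 15 to 20% glycerol, making a working tube, a master and a backup, with printed cryogenic labels. Streaking the afternoon before your chosen day will save you a lot of waiting.

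For smudged tubes, use box position and the notebooks to narrow down the identity, then test only those worth keeping. Never relabel on a guess, and keep old tubes until their replacements have grown successfully. If time runs short, back up only the strains that are published or hard to rebuild.

Keep the last two weeks for handover. Write a page covering media, box maps and the rule that stocks are scraped without thawing. Have a named successor find and revive three strains using only your records, and make sure the files belong to a lab account.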